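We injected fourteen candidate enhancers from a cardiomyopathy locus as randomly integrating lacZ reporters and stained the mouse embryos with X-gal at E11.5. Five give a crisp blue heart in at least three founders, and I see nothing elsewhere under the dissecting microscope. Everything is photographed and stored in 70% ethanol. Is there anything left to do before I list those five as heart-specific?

Yes, section them. Liver staining can go unnoticed even in a crisp-looking embryo, probably because the liver is coloured by blood and sits directly beneath the heart. Cutting only ambiguous specimens would miss such cases.

Cover all fourteen enhancers if you can. Otherwise, start with your five and any with open chromatin in fetal liver.

Tell whoever embeds them to use no xylene, since it can dissolve the blue product. Allow 20 minutes each in 80%, 95% and three changes of 100% ethanol, then in paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0. Cut 5 µm sections through heart and liver. View some without counterstain and their neighbours with haematoxylin and eosin, preferably dewaxing and mounting without xylene too.

Check that the heart is still blue, then look for stain inside liver cells, including erythroblasts, on at least two sections, using a nontransgenic embryo for comparison. A liver call needs three independent founders to agree, and it leaves your heart call intact. List any uncut negatives as "not detected in whole mount".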